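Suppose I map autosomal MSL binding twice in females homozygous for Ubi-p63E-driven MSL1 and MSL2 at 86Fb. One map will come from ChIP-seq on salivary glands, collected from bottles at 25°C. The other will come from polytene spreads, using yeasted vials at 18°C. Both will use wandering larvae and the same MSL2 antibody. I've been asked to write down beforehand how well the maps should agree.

It looks like one specimen examined by two techniques, but the culture conditions switch when the technique does. If those conditions alter the concentration of a binding protein, the real pattern can differ, because weak sites fill as concentration rises while strong ones are already occupied.

That reasoning doesn't tell me which larvae have more. I might suppose that synthesis and decay slow equally in the cold, or that expression drops as with GAL4/UAS. Neither describes these transgenes, whose proteins are more abundant at 18°C through some unidentified mechanism. Two copies already give roughly three times the normal male amount of MSL1, and cooling may add to that.

My prediction is agreement at strong sites, with possibly more weak autosomal sites occupied in the spread larvae. I can't say how many. Without knowing about the dose, I would have dismissed those as staining artefacts or ChIP failures.

To make the comparison interpretable, I'll add spreads from the 25°C bottles, accepting poorer chromosomes, or run the ChIP on 18°C glands. I'll also blot female glands from independent rearings at each temperature for MSL1 and MSL2, reading loading-corrected signals against twofold dilutions. I will attribute a disagreement to technique only if it persists in larvae reared at the same temperature.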